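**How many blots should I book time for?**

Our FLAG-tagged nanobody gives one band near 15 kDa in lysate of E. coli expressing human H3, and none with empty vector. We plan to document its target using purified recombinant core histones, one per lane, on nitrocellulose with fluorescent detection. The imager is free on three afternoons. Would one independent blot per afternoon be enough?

**Best answer**

Repeats only help if testing the components separately is valid. Stripping away a protein's usual support can erase real activity, as when Bcl-xL stops inhibiting a calcium channel once its membrane anchor is removed. With histones, a nanobody can show one band in cell extract yet require the H2A–H2B pair, which probably reassembles on the blot. Single lanes would then be blank on every repeat.

For that to explain a band, though, the sample must contain the partner. E. coli has no core histones of its own, and yours makes only H3. Your signal already arises without another histone.

So keep the layout, and run your three blots. Load 0.5–1 µg of each histone, include both lysates, check transfer with Ponceau, and compare the lanes within each blot.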